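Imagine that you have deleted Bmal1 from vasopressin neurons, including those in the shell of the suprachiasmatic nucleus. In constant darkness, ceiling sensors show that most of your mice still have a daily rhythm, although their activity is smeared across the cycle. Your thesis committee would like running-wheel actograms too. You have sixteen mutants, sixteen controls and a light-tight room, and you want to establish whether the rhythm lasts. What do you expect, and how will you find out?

Many of you will expect better rhythms, because normal mice run so punctually. In these mutants, however, expect split, long-period running at first, followed in most animals by arrhythmicity after around 10–20 days. The weak rhythm under your ceiling sensors is no guarantee of a lasting one on wheels. Not every lab sees the same thing, so treat this as a prediction to test.

Two decisions matter above all. Keep the lights off for about four weeks, and score the beginning and end separately. For every mouse, run a chi-square periodogram on days 1–10 and another on days 19–28, with identical settings. Why not use the whole month? Because a few good early cycles can produce a significant peak for an animal that has since lost its rhythm.

Next, find the breakdown on each actogram and report the fraction rhythmic in each window. Make sure that controls pass with only ten days of data and that mutants are still turning the wheel. Compare genotypes only on the same assay at the same time in darkness.

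Can you now blame the wheel? You cannot, and that cause remains unproven. Leave the ceiling sensors on, and house some animals without wheels. If only running deteriorates, suspect that particular output. If every readout deteriorates, but only in wheel cages, suspect wheel access. If both groups deteriorate, suspect prolonged darkness.

Finally, disordered behavior does not mean that the nucleus has stopped. In PER2::LUC slices, follow shell and core separately, cycle by cycle. Slices can depart from the living animal, so check disagreements with cell-specific fiber photometry. Subtract a 24-hour moving average, smooth the trace, and place each peak halfway between an upward zero crossing and the next downward one. The intervals between peaks are your periods.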